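A treatment meant to detach one thing often detaches its neighbours. Today's reading had an example. When cells growing out of heart tissue in serum-free medium are collected with a protease, later harvests can collapse. The tissue seems spent, but the enzyme has probably removed the dish's adhesive coating, so the advice is to recoat. I take from this that a limit imposed by handling can pass for a biological one.

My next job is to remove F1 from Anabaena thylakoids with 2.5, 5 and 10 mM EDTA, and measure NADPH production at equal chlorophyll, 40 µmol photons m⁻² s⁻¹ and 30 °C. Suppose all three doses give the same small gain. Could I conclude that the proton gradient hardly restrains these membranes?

I too would be detaching something from a surface that must work afterwards, and could lose its other attachments. EDTA is my protease, F1 my harvest, and the phycobilisome antennae my coating. Poorer light capture would make the gradient's restraint look too small.

EDTA does strip antennae from Synechocystis membranes, turning a twofold gain in dim light into a false plateau near 35%. For Anabaena that needs checking. I'll incubate washed, stripped membranes and controls with purified phycobilisomes for 20 minutes in darkness, starting at 18 µg phycocyanin per 5 µg chlorophyll, then pellet. A wider gap between their rates would implicate antenna loss. I'll judge the gradient only after also testing reconstituted controls with 5 µM FCCP.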